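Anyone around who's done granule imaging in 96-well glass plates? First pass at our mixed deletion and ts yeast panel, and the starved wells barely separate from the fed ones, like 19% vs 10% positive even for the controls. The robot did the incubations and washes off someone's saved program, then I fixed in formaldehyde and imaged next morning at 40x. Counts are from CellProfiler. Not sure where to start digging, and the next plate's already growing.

My best bet is glucose left behind by the robot. Saved programs often leave a generous residual volume to protect the cells. With 50 µl left and 150 µl added, two washes only take 2% glucose down to about 0.13%, enough to blunt the response. Read the program for residual volume, wash number, reservoirs, timing and temperature, then run a dummy plate and test the final liquid with a glucose strip. Aim below 0.01%, which usually means four or five exchanges, followed by about 10 minutes of starvation, as granules can start resolving by 30.

Since the panel includes ts strains, also look for a long 37°C hold. An hour at 37°C can itself suppress granule formation, so controls sharing the plate would suffer too. If it's there, cut it to about 10 minutes in prewarmed medium rather than starving longer. That may not inactivate every allele, so retest ts strains that look normal using an hour at 33°C.

Next I'd suspect fixation. Granules dissolve within minutes of glucose returning and can fade with fixation or storage, while a PBS wash before fixing starves your fed wells. Add formaldehyde straight into the medium to about 3.7% for 15 minutes, wash, and image the same day. Your 10% background could also reflect dense cultures or a warm deck, so keep cells around OD600 0.4 to 0.6 and at 25°C until any intended shift.

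The last candidate is detection, and you can check that now. Score 100 cells blind from a few fed and starved control images. If your eye separates them and CellProfiler doesn't, retune the spot size and threshold, and exclude bright dead cells. If neither does, reimage a few wells with a z-stack at 60x or 100x oil, since a single plane at 40x can miss small foci.

Before committing the growing plate, starve some wild type by hand at 25°C and some by robot, with and without any heat step, alongside fed controls, and image each live and fixed. If only unheated cells respond on the robot, shorten or cool the hold. If only the hand-washed cells respond, it's the program's washes or timing. If foci appear live but not fixed, it's fixation. If nothing responds live, remake the glucose-free medium and check the marker.

That takes about two hours, so dilute the panel back to keep it in log phase. If the robot is still suspect, wash by spinning in a deep-well plate with a multichannel, then transfer to concanavalin A coated glass.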